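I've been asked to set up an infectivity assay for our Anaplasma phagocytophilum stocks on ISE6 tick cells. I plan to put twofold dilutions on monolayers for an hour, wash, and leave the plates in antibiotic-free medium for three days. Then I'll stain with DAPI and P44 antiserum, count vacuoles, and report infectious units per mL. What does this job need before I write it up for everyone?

A quick three-day count could report the wrong number of starting infections. In some host cells, these vacuoles empty by exocytosis, and the freed bacteria found new ones nearby. Counts then stop matching the inoculum. I have no established timing for tick cells, so I need a pilot.

First I'll sample the medium over time to find when infectious progeny appear. The first thing to try is chloramphenicol at 105 µM (34 µg/mL), added about two hours before that point and left until fixation, with the aim of holding the infection to one round.

I'll infect three matched sets sparsely, fixing one at drug addition and the treated and vehicle sets at counting time. If only the treated set matches the early count, the drug stays. If all three agree and no vacuoles have emptied, I can omit it. If treated wells lose vacuoles or develop secondary clusters, I'll check the drug and add it earlier.

Should there be no time for the pilot, I'll include chloramphenicol. Otherwise, I'll write up whichever schedule preserves the early count.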